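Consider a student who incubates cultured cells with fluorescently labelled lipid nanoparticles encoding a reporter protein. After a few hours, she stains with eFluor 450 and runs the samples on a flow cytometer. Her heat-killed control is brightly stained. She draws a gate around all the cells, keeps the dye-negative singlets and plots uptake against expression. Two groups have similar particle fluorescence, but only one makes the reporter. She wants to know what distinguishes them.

**Question 1. What should she examine before proposing a difference in endosomal escape?**

She should back-gate the particle-positive, reporter-negative group onto forward and side scatter. With debris and doublets excluded, she compares treated with untreated cells and draws separate gates around the main population and any with lower forward scatter but similar side scatter. Lipid nanoparticles, even empty ones, can generate this second population within hours. Its cells are damaged and barely express, yet their uptake looks nearly normal, so they imitate a delivery failure.

**Question 2. Why doesn't her viability stain exclude that explanation, and what would test it?**

Bright staining after heat killing says little about nanoparticle injury. eFluor 450 can label only around half of the damaged population, while propidium iodide (PI) and Annexin V label essentially the whole of it. This is documented only in HeLa cells with the dye at 1:2,500, so she should compare the stains in her own treated cultures.

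She adds 5 µg/mL PI and titrated Annexin V to unfixed cells in calcium-containing binding buffer, waits 15–30 minutes at room temperature in the dark, dilutes with the same buffer and acquires without washing. Spectral conflicts call for duplicate wells given unlabelled particles with non-fluorescent cargo. Agreement between stains, together with unaltered scatter, would support her original gate.

**Question 3. How should she interpret and report the outcome?**

Live cells must be both in the main population and stain-negative. Non-expressers among them may reflect delay or poor escape. Those in the low-scatter, stain-positive population are damaged or dying.

If a fraction d of singlets is damaged and the dye removes a fraction e, contamination of her first live gate is h = (d − e)/(1 − e). For illustration, d = 0.20 and e = 0.10 give about 11%.

She reports frequency, uptake and expression for both populations, repeating the check at each dose and time. She also records absolute counts, because losing dark cells can resemble recovery.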